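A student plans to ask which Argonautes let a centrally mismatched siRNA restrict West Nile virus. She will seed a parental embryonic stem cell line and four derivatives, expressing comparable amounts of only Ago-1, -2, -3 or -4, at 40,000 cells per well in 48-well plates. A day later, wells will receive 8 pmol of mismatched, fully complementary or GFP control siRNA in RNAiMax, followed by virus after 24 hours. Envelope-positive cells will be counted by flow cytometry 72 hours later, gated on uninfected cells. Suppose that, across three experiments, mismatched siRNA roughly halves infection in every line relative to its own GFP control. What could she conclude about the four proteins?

The tempting reading is that any one Argonaute is enough. If that proved wrong despite good controls, where would I find the fault? Every line contains an Argonaute, so an effect needing none of them would also halve infection everywhere. The GFP duplex accounts for lipid and RNA load, but it cannot reveal something peculiar to the antiviral sequence.

My first candidate would be sequence-dependent innate immune stimulation. To explain the result, the mismatched duplex would have to induce enough interferon to halve infection while the GFP duplex did not. Undifferentiated embryonic stem cells mount very weak interferon responses to RNA, however, and short duplexes are mainly sensed in a sequence-dependent way by the endosomal receptors of immune cells. I think that explanation is unlikely here.

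Could Ago-2 slicing be doing all the work? Central mismatches strongly impair cleavage, and three of the derivatives have no Ago-2. Residual slicing should also favour the Ago-2 and parental lines, which is not the pattern she sees.

Finally, I wonder whether the guide represses a host gene that the virus needs. That would require an incidental seed match strong enough to halve infection, which is possible but less likely than action at the extensively paired viral site. It would also still be Argonaute-mediated repression, so it would change the identity of the target without changing which proteins can do the job.

I would therefore conclude that Ago-1, -2, -3 and -4 can each support roughly twofold restriction of West Nile virus by this mismatched siRNA, at these expression levels in these cells. No single one is indispensable, and Ago-2 slicing is not required, which fits redundant, cleavage-independent silencing. Similar effects at one dose and time do not establish identical potency, or distinguish translational repression from RNA decay.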